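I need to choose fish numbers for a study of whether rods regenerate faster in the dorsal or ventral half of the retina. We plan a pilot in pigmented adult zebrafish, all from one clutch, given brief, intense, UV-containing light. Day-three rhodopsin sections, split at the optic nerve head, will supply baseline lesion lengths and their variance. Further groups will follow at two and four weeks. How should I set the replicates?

Age differences would ordinarily be the first concern in a regeneration study, but these fish are clutchmates. The weaker link is that my baselines depend on a visible structure standing in for the middle. If it's displaced, the same piece of tissue is misclassified in every animal. Replication can't average that away, and a power calculation will just tell me how to estimate the wrong quantity precisely.

The nerve lies ventral of centre, and this light injures rods in a band lying largely between those two points. The pilot would show a large dorsal lesion and little ventral damage. I might abandon the ventral comparison as hopeless, or describe ventral regrowth as dorsal regeneration.

So the numbers must come from halves defined at the midpoint of the arc. In the pilot I'll trace each retina's full length, L, and mark where rhodopsin is down by at least 50% from matching unlesioned positions. I'll take the extent on each side of L/2 as a percentage of L/2, and recalculate with the midpoint shifted by my tracing error, since the dorsal portion may be too small to follow reliably. If it is measurable, I'll size the groups from the variation in within-fish differences, and use the same midpoint rule at every time point.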